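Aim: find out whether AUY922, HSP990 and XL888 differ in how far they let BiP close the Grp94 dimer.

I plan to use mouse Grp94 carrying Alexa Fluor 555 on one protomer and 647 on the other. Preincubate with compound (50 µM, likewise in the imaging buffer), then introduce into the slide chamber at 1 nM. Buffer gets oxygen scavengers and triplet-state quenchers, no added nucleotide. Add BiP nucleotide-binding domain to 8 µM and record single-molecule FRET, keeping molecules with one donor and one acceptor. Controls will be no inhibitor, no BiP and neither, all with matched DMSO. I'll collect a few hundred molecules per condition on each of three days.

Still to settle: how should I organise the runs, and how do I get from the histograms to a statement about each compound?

Run every condition on each day, in shuffled order and fresh chambers, and compare compounds by the BiP-induced change in closed-state occupancy. That means eight conditions: DMSO and each compound, with and without BiP. Keep incubation times, illumination and buffer age matched.

Build histograms with equal weight per molecule. Fit them with shared peak positions and widths, using the DMSO controls to define the open and BiP-induced states. For each compound and day, subtract the no-BiP closed fraction from the plus-BiP fraction, then divide by the same difference for DMSO. A ratio near one means closure is permitted, and near zero means it is blocked. Report any shifted peak separately as a different conformation.

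Daily blocks keep slide and buffer variation from masquerading as compound differences, and 50 µM should saturate these tight binders, so differences reflect the inhibitor-bound dimer. Compare compounds directly, with confidence intervals and days as replicates. A few hundred molecules fix each fraction to roughly three percentage points, enough to resolve large differences but not subtle rankings.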